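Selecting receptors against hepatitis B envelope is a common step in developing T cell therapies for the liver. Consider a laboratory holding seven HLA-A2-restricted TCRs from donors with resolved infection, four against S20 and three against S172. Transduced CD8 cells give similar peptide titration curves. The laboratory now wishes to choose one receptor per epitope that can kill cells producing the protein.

The first screen should include targets that differ in both envelope abundance and cellular origin. HepG2.2.15 alone is insufficient. It readily stimulates S20 cells, yet can leave undetected an S172 receptor capable of killing infected HepaRG.

1. Plate HepG2.2.15, the higher-expressing HepG2-SML, and HeLa carrying stable HLA-A2 and transiently transfected S. Include envelope-negative versions of both backgrounds.
2. Add TCR-positive cells at effector-to-target ratios between 1:1 and 1:50. Assay viability as well as IFN-γ, since killing can accompany weak cytokine release. Allow 72 hours for hepatoma targets.
3. Accept a target as informative for S172 only after an S172 receptor responds antigen-specifically. Do the same separately for S20.
4. Eliminate receptors for nonrecognition only on informative targets, and remove any that react without antigen.
5. Rank the remainder within each epitope, including function in transduced CD4 cells, and verify finalists on infected liver cells.

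Evidence for this blind spot is thin, and its cause is uncertain. To separate antigen dose from background, vary expression within one line, then compare lines at similar antigen and HLA levels.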